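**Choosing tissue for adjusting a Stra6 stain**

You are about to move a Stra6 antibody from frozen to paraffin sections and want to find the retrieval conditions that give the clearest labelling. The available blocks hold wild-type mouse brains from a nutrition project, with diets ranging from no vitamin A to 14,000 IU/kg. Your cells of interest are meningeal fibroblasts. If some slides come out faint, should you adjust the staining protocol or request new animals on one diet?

Adjust the protocol in the ordinary way. Feeding history needs special handling when you study Stra6 in vessels of the rostral medial accumbens shell or posterior ventral cochlear nucleus. Those vessels lose staining without vitamin A, and on rich chow they retain much of it after RARγ deletion, so an induction test there requires depletion, deletion and refeeding in that order. You are optimising a stain in meningeal fibroblasts, whose Stra6 is not reduced by a deficient diet.

1. Inspect a counterstained section from each block. Meninges are easily torn away during dissection, so choose blocks in which they remain attached.
2. Check the fixation records and select a few similarly processed brains. Prolonged fixation can mask epitopes and make a good antibody look poor.
3. Cut consecutive sections onto adhesive slides, so that every condition is tried on nearly identical tissue from each brain.
4. Compare no retrieval with heat retrieval in citrate at pH 6 and Tris-EDTA at pH 9. Hold the antibody concentration and detection settings constant. Include a frozen section stained by your established method to show that the reagents work.
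5. Titrate the primary antibody under the best condition, with a section lacking primary antibody alongside. Tissue edges often collect background, which matters for a layer on the brain surface.
6. Judge signal against background in the fibroblasts, using a marker such as PDGFRα to help locate them. Confine scoring to the meninges.
7. If both frozen and paraffin sections are faint, check the antibody and detection reagents. If only paraffin sections are faint, revisit dewaxing and retrieval. If the meninges lift off, use gentler heating.

Work with the blocks you already have, and adopt the mildest retrieval that labels the fibroblasts cleanly.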